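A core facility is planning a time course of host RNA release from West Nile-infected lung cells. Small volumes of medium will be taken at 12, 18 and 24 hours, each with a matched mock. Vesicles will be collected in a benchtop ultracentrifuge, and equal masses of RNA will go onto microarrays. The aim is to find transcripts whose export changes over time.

Begin with what sediments. An ultracentrifuge collects both vesicles and virions. If E is vesicle RNA and V is virion RNA, the vesicle share of a fixed input is roughly E/(E + V). As virus accumulates, that share can fall without any change in export. V may also include host transcripts, so using only host probes does not solve the problem.

We therefore need to shrink V while retaining E. RNase cannot cross either membrane, but moderate heat disrupts virions more readily than vesicles. Since heating leaves some viral RNA behind, the enzyme should be waiting when the particles open.

It follows that every clarified sample, including mocks, should receive RNase A at 1 U/mL without detergent, then spend 60 minutes at 56°C. Clear denatured protein at 3,000 × g for 15 minutes at 4°C, ultracentrifuge the supernatant, and dissolve the drained pellet in strong denaturant.

Evidence for vesicle survival is qualitative and rests on precipitation. Verify recovery in your rotor, and test the highest-titre harvest by plaque assay and RT-PCR under normal containment.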